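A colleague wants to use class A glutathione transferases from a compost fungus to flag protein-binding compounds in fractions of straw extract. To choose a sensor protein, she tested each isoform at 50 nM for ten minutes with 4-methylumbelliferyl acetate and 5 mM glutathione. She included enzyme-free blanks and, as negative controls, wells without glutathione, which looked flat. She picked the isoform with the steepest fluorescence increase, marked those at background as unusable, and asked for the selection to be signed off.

The selection should wait, because it may exclude her best sensors. Enzymes of this class can cleave the ester without glutathione, at roughly one turnover every few minutes to half an hour. At 50 nM for ten minutes, that reaction would easily pass for a flat line. Glutathione, meanwhile, can either raise the rate or suppress it beyond detection, depending on the isoform. A useful protein could therefore have looked dead in both sets of wells.

She should repeat the plate with 2 µM enzyme and 200 µM ester, reading for an hour at 355 nm excitation and 460 nm emission. Wells with and without 5 mM glutathione should be treated as two separate assays, each judged against its own enzyme-free blank. A clear initial slope above either matching blank earns a place on the shortlist.

The straw fractions should then be tested for inhibition in the absence of glutathione, alongside product standards, because aromatic compounds can quench fluorescence. Her fungus may differ from the few examined, so she should confirm the slow activity against a mock purification.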